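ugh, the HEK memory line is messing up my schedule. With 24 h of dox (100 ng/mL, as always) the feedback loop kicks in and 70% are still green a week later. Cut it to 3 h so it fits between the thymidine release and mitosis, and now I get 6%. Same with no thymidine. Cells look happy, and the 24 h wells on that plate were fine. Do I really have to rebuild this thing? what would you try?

You probably don't need to rebuild. Three hours likely makes too little activator to start the loop. I'd try these in order:

1. Compare 100, 500, 1,000 and 2,000 ng/mL dox for 3, 6 and 12 hours, with untreated and 24 hour controls. If dose rescues the short pulse, you're done. Score a week later, since early green may not last.
2. If only time helps, start dox during the thymidine block, provided exposure before release suits your question. Release to mitosis usually takes around 8 hours or more, so you may also have room to extend.
3. If neither works, transiently add more rtTA, checking for switching without dox.

Wash three times with warm medium and change it again an hour later, because lingering dox stretches the pulse.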